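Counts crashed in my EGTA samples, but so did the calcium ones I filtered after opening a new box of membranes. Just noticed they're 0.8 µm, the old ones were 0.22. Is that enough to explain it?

Yes, very likely. Assuming you're trapping liposomes or membrane vesicles, most are well under 0.8 µm and can wash straight through, taking their counts with them. The calcium samples dropping just when you changed boxes points strongly to the filters.

To confirm it, split one calcium reaction between 0.22 and 0.8 µm filters in triplicate, wash them identically and count them alongside a no-vesicle blank for each. If only the 0.22 µm filters give your usual counts, you have your answer. Check the material on the box too, because mixed cellulose ester and nitrocellulose retain vesicles partly by adsorption, and low-binding PVDF, PES or cellulose acetate may do poorly even at the right pore size. If both sizes read low, try fresh vesicles and count an aliquot of the label directly.

Don't interpret the EGTA result yet. Any samples that went through the new filters need repeating, since retention is too variable to rescue with a correction factor. If some were filtered on the old box and were already low, that drop may be real. With anionic liposomes in low-salt buffer, though, removing all divalent cations may destabilise the membrane, so check that the drop persists with about 1.5 mM free magnesium in both conditions and the washes before calling it calcium regulation.

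For the repeat, use the original filter type, pre-wet in wash buffer, and alternate calcium and EGTA samples so that filtering order can't mimic an effect. If you can't get the right filters in time, small Sephadex G-50 spin columns will separate vesicles from free label.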